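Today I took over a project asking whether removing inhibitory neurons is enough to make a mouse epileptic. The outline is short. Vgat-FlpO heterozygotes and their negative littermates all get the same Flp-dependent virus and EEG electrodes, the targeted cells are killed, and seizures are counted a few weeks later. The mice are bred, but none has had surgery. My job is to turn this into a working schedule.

What would these carriers do if I killed no cells? I cannot assume they would be quiet. After injection and implantation, upward of half may seize anyway, sometimes about as often as mice ablated weeks earlier. Negative littermates would hide that background from me. Support for this is limited, and surgery or a colony mutation could contribute, so I need our own measurement.

My main comparison will therefore be between carriers, randomized to ablation or control and operated on identically. I will use an inducible ablation, with one control group lacking the trigger and another receiving the trigger with only a reporter virus.

The schedule becomes two weeks of recovery, at least one week of continuous video-EEG, longer if seizures are rare, and then unbroken recording through ablation and four further weeks. Waiting to record would miss the early period when the effect is clearest.

Week by week, I will take the ablated group's mean change in seizure frequency and subtract the controls' mean change. If the baselines contain seizures, my strongest possible claim is that ablation aggravated epilepsy.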